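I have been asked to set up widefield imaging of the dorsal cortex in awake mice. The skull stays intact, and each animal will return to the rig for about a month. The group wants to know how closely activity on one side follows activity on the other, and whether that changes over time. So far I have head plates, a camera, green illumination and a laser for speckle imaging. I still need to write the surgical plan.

Every correlation needs two usable pixels, so a blind patch also costs me its mirror location. Cyanoacrylate and Metabond-type methacrylates set by themselves, tending to lock in bubbles and drying marks. I want to fix defects before anything hardens, so I will use Norland Optical Adhesive 61 (NOA61), which stays liquid until exposed to UV.

I can leave out pretreatment. EDTA adds no measurable vessel visibility, and bone cleared with urea and detergent usually deteriorates within weeks.

1. I will glue a plate around both hemispheres on clean, dry bone, keep the field free of glue, and wait about ten minutes so the adhesives cannot mix.
2. I will place a little NOA61 centrally, since a filled well clings to the rim and lies unevenly.
3. After removing bubbles, I will lower a coverslip about 10 mm across and 0.15 mm thick.
4. I will fill the edge gaps with a fine tool, keeping the top clean.
5. Under magnification, I will remove every remaining bubble. This is my last chance.
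6. With the eyes shielded, I will cure until solid, starting from two to five minutes at 310–330 nm. I must test the lamp on a spare drop beforehand and limit exposure, because curing produces heat.
7. I will cap the window before cementing around the plate and between sessions.

The evidence covers only four weeks in a few young adults, and other labs report mixed results, so I will check my windows on surgery day and weekly. Artifacts appear black in speckle maps of 1/K², where K is local standard deviation over mean intensity. I will log obscured area divided by window area. For clarity, I will mask the rim and artifacts in 530 nm images, apply Otsu thresholding and track the percentage of vessel pixels. Obscured pixels and their mirror partners stay out of the correlations.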